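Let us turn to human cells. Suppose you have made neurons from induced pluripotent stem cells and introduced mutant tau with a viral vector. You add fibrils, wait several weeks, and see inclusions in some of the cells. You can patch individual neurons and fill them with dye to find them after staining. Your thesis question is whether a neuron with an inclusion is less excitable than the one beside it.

Patch unseeded tau-expressing neurons as well, and let a staining pilot decide how you classify cells. It is tempting to extract soluble tau, stain with AT8 and trust every dark neighbour. But in seeded P301S mouse neurons, extraction can hide widespread early pathology. If half your controls are equally impaired, you lose half your effect. The evidence is slim and labs' findings conflict, so check your human cells directly.

Fix seeded and unseeded cultures in 4% paraformaldehyde, permeabilise only afterwards, and stain for AT8 and a neuronal marker. Can you tell them apart? If you can, keep that protocol, take your baseline from the unseeded cells, and score blind for inclusions, early diffuse or punctate pathology, and apparently unaffected neurons.

With viral overexpression, though, AT8 may be bright in both. Then use MC1, pFTAA or extraction to call inclusions, and drop the early class.

Whichever stain you choose, ask whether negative neighbours fire like the unseeded neurons. If they fall short, either unseen pathology or network effects could be responsible.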